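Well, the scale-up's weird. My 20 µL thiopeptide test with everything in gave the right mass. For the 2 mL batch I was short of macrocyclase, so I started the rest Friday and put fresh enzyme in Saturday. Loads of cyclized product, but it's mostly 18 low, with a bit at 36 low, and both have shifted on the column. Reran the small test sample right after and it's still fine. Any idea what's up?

My bet is overdehydration during the night without macrocyclase. Cyclization normally removes the leader and ends processing, but your intermediate sat waiting, so the dehydratase had time to take one or two Ser/Thr residues it usually spares. The retention shifts and good rerun argue against water loss in the source.

The runner-up is extra oxazoline formation by the cyclodehydratase, also 18 Da each. To distinguish them, leave an aliquot in 1% aqueous formic acid for a few hours to overnight. Oxazolines should regain water, while dehydroalanine and dehydrobutyrine should persist. MS/MS against your good sample may locate the sites.

Either way, have everything present from the start. If macrocyclase is short, make a smaller batch at the original concentrations, or feed precursor gradually into the complete mix. First compare two 20 µL reactions, with macrocyclase added immediately or a day late. If only the delayed one runs low, you have your answer. If extra dehydration persists at scale with everything in, cut the dehydratase two- to fourfold and take time points.

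Extra dehydroamino acids aren't practically reversible, so purify whatever correct product remains and remake the rest. Keep the side products as analogues, though.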